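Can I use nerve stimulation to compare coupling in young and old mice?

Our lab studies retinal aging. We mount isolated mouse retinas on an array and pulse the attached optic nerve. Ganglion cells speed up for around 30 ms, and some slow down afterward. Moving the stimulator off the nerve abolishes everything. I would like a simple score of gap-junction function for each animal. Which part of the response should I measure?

Most people would count the early extra spikes, perhaps discarding cells with antidromic responses. That score could mistake an age difference in excitability for a difference in coupling. Shocking the nerve may change how readily cells fire even when they show no antidromic spike, and moving the stimulator away would abolish that effect too.

Validate both phases in each age group first. Choose cells above 1 Hz, deliver 100–200 pulses 1–1.5 seconds apart in darkness, and measure early and late rates against the 320 ms preceding each pulse. Keep those cells while adding the gap-junction blocker meclofenamic acid at 100 µM. If slowing disappears while speeding persists, the drug is active and the early count is unsuitable. If neither changes, question the block.

In separate runs, apply 100 µM picrotoxin with 1 µM strychnine. Slowing that yields to both treatments suggests feedback through coupled amacrine cells, so any score based on it also reflects inhibition. These expectations rest on limited salamander evidence, and your own drug runs must establish whether mice behave similarly.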